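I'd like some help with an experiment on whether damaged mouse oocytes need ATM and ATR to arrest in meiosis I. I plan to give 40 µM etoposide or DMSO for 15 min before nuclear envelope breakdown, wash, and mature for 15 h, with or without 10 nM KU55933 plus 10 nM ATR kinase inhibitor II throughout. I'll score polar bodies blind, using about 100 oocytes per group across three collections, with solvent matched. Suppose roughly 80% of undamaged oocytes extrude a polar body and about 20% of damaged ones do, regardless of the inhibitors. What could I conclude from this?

You could conclude that etoposide blocks polar body extrusion in most oocytes, but not that the arrest is independent of ATM and ATR. At these doses, the kinases were probably still active.

The question is whether 10 nM inhibits them inside an oocyte. That is about the concentration at which KU55933 half-inhibits ATM in a cell-free assay. It competes with ATP, which is millimolar in cells, so it is normally used at around 10 µM, a thousand times your dose. The ATR inhibitor is also unlikely to give a full block at 10 nM. Even if it did, ATM could sustain the damage signal. You would therefore expect about 20% extrusion in both damaged groups whether or not the kinases are required. Blind scoring and 100 oocytes per group cannot separate those explanations.

Repeat with about 10 µM KU55933 and an ATR inhibitor titrated to a dose that works in cells, adding both before etoposide and keeping them present throughout. Avoid an oil overlay, which can draw hydrophobic drugs out of the medium. Confirm inhibition early and late in maturation, using loss of damage-induced phospho-ATM and phospho-CHK1, with γH2AX as supporting evidence. Keep the undamaged inhibitor group to check that the higher doses allow normal maturation.

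If extrusion then recovers towards 80%, kinase activity contributes to the arrest. If it stays near 20% with both kinases demonstrably blocked, you have good evidence that their activity is dispensable.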